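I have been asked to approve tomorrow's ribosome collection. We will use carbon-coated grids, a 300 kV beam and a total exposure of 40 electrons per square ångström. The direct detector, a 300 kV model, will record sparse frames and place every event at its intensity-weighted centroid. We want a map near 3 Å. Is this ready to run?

Each cluster gets reduced to a mean position, which costs detail if many clusters have uneven tails. That happens when such a detector runs at 120 kV, probably through backscatter. There, events of five or more pixels are better placed at their brightest pixel, and better yet spread evenly over their footprint.

Our beam, however, is at the design voltage. Large events should be a small minority, and treating them separately would gain little. Spreading every event would actually be worse than centroids. I will approve the plan as written, with centroid counting for all events.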